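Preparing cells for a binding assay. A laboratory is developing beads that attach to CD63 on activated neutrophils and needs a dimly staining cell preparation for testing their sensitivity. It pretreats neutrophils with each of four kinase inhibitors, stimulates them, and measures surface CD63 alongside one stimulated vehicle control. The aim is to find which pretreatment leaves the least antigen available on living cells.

Most people would simply compare the stimulated intensities, and here that is correct. CD63 becomes unreliable when it stands in for granule release, because it can persist after cargo secretion stops and its resting level can shift with treatment. Release rankings therefore need cargo measurements and separate baselines. These beads, however, depend on the final amount of surface antigen, however it arrived. Gate on live neutrophils, divide each treatment's median intensity by the vehicle median, and choose the pretreatment with the lowest ratio across independent preparations.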